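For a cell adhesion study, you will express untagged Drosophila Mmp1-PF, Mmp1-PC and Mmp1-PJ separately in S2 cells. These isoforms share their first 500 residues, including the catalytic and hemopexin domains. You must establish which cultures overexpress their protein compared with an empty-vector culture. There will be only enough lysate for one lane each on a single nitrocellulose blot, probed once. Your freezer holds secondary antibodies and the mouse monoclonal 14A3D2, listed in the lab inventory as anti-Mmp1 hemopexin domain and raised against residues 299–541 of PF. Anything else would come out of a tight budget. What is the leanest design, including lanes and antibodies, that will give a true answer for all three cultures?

The three proteins are identical through residue 500, so an antibody binding within their common hemopexin domain should detect them all. The inventory label suggests that 14A3D2 does this, but its immunogen runs from 299 to 541 of PF. That comprises 202 shared residues and 41 beyond the shared region. A monoclonal recognises one epitope, and nothing supplied places it on either side of that boundary.

The extra stretch cannot be dismissed for being short, because exposed terminal segments can make good linear epitopes of the kind that survive SDS treatment. If the antibody binds there, PF could give a strong band while PC and PJ resemble empty vector despite abundant expression. PF would appear to validate the blot, and loading controls would look normal. With no lysate left and no second probing, failed expression could not be distinguished from failed recognition.

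The proteins carry no tag to fall back on, and transcript measurements would not establish protein overexpression. An antibody raised against the catalytic domain removes the ambiguity because its whole immunogen is shared. Adding 14A3D2 to it would contribute nothing necessary and could selectively boost the PF signal.

Endogenous Mmp1 is accounted for by the empty-vector lane. Secretion may lower the amount retained in cells, but an overexpressed protein passing through the secretory pathway should still be detectable in lysate, and ranking the isoforms is not required. Loading can be checked by reversible total-protein staining, which uses neither another lane nor another antibody.

Buy one blot-validated mouse monoclonal against the Drosophila Mmp1 catalytic domain and use it with your anti-mouse secondary. Run a ladder and four equally loaded lanes: empty vector, PF, PC and PJ. Record a Ponceau stain before probing. Leave out 14A3D2, since missing PC and PJ is a real, though unproven, risk. This design is very likely to answer correctly for all three.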